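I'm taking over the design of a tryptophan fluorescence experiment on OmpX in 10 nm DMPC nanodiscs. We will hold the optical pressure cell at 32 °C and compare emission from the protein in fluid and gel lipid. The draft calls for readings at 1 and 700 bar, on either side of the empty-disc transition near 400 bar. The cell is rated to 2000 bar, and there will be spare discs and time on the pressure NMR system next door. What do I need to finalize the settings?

I need the second reading to come from gelled lipid in discs that contain protein. The 400 bar figure doesn't give me that. OmpX delays gelation in discs like ours by roughly 600 bar, whichever instrument is watching them.

For a first estimate, I'll use P ≈ 60 × (T − 25) + 600 bar, which applies for T from 25 to 35 °C. At 32 °C, that is about 1020 bar. Both drafted readings would therefore come from mostly fluid discs, and if they looked alike, I might wrongly decide that the emission is insensitive to phase.

Emission is what I'm testing, so I want the phase assignment to come from the lipids themselves. I'll take loaded and empty discs next door and collect one-dimensional proton spectra at 32 °C, in 100 bar increments with a 15-minute wait at each. The acyl-chain intensity should fall along a sigmoid, with the midpoint at its inflection.

I'll pencil in 1 and 1600 bar, then fix the upper setting beyond the end of the loaded sample's drop.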